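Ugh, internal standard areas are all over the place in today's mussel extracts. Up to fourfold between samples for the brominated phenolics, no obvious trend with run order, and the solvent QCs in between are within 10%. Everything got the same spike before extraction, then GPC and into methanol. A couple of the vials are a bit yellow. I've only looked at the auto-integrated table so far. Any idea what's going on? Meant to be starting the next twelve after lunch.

My best bet is ion suppression from lipid and pigment getting through the GPC. Steady solvent QCs and no run-order trend largely clear the instrument, but I'd hold the next twelve until you've done two quick checks.

First, open the chromatograms for the highest and lowest samples. Matrix can shift or split peaks enough to fool the integrator, in which case reprocessing may be all you need. See whether the yellow vials are the low ones.

Then dilute two low extracts and one good one fivefold and reinject. Multiply the areas by five and compare them with the originals.

- If the low ones catch up, it's suppression. Run them diluted if sensitivity allows, or repeat the GPC. For the next set, load less lipid or add a silica SPE step, checking with a standard that the phenolics elute.
- If they stay low, suspect losses during evaporation or solvent exchange. Lighter bromophenols are lost near dryness, and fat that drops out in methanol can trap the heavier compounds. Look for droplets or film, evaporate gently without drying, and rinse the tubes well.
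- If the exchange looks sound, run a standard through the GPC to check the collection window, since a marginal cut can lose varying amounts as lipid load changes.

If dilution is ambiguous or the peaks get too small, add a known amount of internal standard to aliquots of a low extract and of methanol. A smaller increase in the extract means suppression, while equal increases point to preparation losses or a spiking error.

Today's results may well be usable for analytes with their own labelled standard, provided signal, ion ratios and recoveries meet your limits. Those borrowing another compound's standard are doubtful, because suppression varies with retention time.

If you must start after lunch, extract the twelve but stop before GPC, and keep some tissue back. When you resume, clean up only half of each extract so you have a second chance.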